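A desalting column can decide which fuel looks best for protein synthesis in yeast extract. Creatine phosphate leads after desalting, but fructose bisphosphate can lead without it, probably because the column removes small molecules needed for its breakdown.

Similarly, the helper fibroblasts that sustain primary lung cells make stem-cell-derived ones lose their characteristic markers, so identical cultures exaggerate the difference between them. In each case, uniform handling burdens one side.

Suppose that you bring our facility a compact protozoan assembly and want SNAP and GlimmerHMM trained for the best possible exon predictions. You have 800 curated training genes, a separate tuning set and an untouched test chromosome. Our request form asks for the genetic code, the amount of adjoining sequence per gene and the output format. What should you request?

One set of entries would apply to two programs that may have different needs, shortchanging whichever is further from its optimum. Adjoining sequence is your column or helper cell. Extending it from 250 to 1,000 bases can take up to ten points off SNAP's exon sensitivity and specificity, leaving GlimmerHMM unharmed and SNAP looking needlessly poor. The reason is unknown and the evidence limited.

This length can affect accuracy as much as the number of genes you supply, so ask us to tune it for each program. Request exports of the same genes at 250, 500 and 1,000 bases, with each program's length chosen on your tuning set before final testing. If you cannot wait for that comparison, start SNAP at 250.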